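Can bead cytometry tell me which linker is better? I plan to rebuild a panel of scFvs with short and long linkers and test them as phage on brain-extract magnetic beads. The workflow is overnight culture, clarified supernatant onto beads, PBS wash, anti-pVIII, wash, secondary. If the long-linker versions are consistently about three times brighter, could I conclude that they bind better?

Best answer: The thing you're changing might affect how much product you get as well as how it behaves. With quantity unmeasured, those effects are confounded, since more material gives more signal even when it is only sticking indiscriminately.

If long-linker cultures release more phage, more will adhere to the beads, and anti-pVIII will stain them all. You could credit the linker with better binding even for clones that recognise nothing in brain.

You can reduce that false signal by putting the antibody in before your first wash. Background can then remain low from 10^8 to 10^10 phage/mL, with real binders still detectable. Probably the phage left in solution tie up antibody that would have stained the stuck ones.

Even then, brightness reflects yield and scFv display, so ranking linkers will need titred follow-up. To find which versions merit it, run a dilution series of scFv-free phage under both orders, ideally with a known binder. If it confirms the flatter background, add anti-pVIII at 1 µg/mL to each undisturbed bead and phage mixture, shake for an hour at room temperature, and wash only after that.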